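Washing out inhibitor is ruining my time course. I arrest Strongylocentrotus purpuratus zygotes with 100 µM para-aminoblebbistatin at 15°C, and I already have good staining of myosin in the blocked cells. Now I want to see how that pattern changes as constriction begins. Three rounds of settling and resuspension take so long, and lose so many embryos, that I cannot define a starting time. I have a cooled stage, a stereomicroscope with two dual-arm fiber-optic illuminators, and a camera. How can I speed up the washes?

You may be able to skip them. Despite this inhibitor's reputed photostability, 5–7 minutes under four light guides at maximum output can lift the block in the original medium. Constriction starts promptly, probably because the ring proteins are already clustered at the equator, and it can finish division. This also means that casual bright viewing can start your time course early, so darkness beforehand is essential.

1. Prepare 100 µM drug by adding stock to rapidly vortexed calcium-free seawater, and apply it roughly 60 minutes ahead of first cleavage.
2. Shield the culture with foil. Judge timing from a separate dish given only solvent.
3. Verify arrest with a quick, dim look at 200–300 µL, and dispose of those embryos. Mild elongation or indentation 20–30 minutes after control cleavage is expected.
4. Aim for release at 140–160 minutes after fertilization, provided the controls have divided. Avoid a long hold, because nuclear cycles continue.
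5. Fix an unexposed portion in subdued light as your starting point.
6. Move a small sample to the cooled stage and take a dim photograph. Aim all four arms at it, switch to full brightness, and call that time zero. Illuminate for 5–7 minutes.
7. Photograph again, recording furrowed and fully divided embryos as separate categories. Fix replicate samples at intervals during and after illumination.
8. At each interval, also fix treated siblings held in darkness at the same temperature. Measure the water temperature under the lamps, even with stage cooling.
9. Stain both series. Look for broad bands of myosin clusters in the dark embryos and concentrated actin and myosin in the released furrows.

Run a pilot with several exposure lengths, keeping lamp distance and volume constant. Support for this release is qualitative, and the necessary intensity, active wavelengths and share of embryos that finish are unknown. Light appears to inactivate the drug, but warming may play a part.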